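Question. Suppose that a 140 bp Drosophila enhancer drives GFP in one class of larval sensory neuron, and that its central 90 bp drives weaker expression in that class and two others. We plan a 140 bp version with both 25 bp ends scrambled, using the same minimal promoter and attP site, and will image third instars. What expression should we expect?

Model answer. The prediction requires using a removal to forecast a replacement. Removing sequence brings new neighbours together, whereas replacing it preserves distances and creates other junctions. The retained DNA is therefore in two different settings, and need not behave alike in them.

It is tempting to expect the core's three-class pattern. However, its weaker, wider expression shows that it is no miniature of the enhancer, so this guess risks underrating the ends. In C. elegans, a core that functions alone can fall silent between substituted flanks, for unknown reasons. In flies that is a possibility to test.

The outcome is thus open, and includes no GFP at all: sufficiency in isolation does not show that the full element can spare its flanks. To settle it, delete and scramble each end singly and both together, scoring each neuron class against the intact enhancer. Verify any silence with a different scramble and several independent, marker-positive lines.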